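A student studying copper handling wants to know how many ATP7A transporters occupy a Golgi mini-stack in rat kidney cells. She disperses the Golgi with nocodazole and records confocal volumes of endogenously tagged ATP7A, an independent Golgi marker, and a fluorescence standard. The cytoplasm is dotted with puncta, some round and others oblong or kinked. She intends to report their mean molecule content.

The oblong and kinked puncta deserve attention, because two linked mini-stacks can look like this.

**Question 1. Why might her mean be misleading?**

It measures content per object, and nocodazole need not reduce every object to one stack. If a fraction f are dimers and stacks have equal content, the mean is too large by a factor of 1 + f. In endothelial cells, f appears to be about one half, implying a roughly 1.5-fold overestimate. A median is no remedy, since it can land in either population or between them.

**Question 2. How should she calculate the amount?**

She should first deconvolve and segment the independent marker, keeping touching pairs whole. She then measures every object's long axis L, examining kinked ones by eye, and converts its background-subtracted integrated ATP7A signal into molecules.

Next she establishes the length l of one stack, preferably by electron microscopy of her treated cells. The endothelial value, about 0.6 μm, is a starting point. Each object receives n = max(1, round(L/l)), so at that value a 1.2 μm object counts twice. Anything above two needs inspection for crowding or incomplete dispersal.

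Finally, she calculates Σ molecules / Σ n over the same objects in each cell, and reports it with her measured dimer fraction.

**Question 3. How can she tell whether this suits rat kidney cells?**

She has to test it, because the one-half figure rests on one cell type and regimen, and results elsewhere are mixed. Super-resolution or electron microscopy of a subset will distinguish true pairs from large single stacks. Dimers should have about twice the monomer signal, and a monomer-only estimate should match her answer. Otherwise, she should suspect misclassification or different composition and report the classes separately. She should also look for short, doubly bright puncta, which could be axially aligned pairs, and show how changing l and the threshold moves her result.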